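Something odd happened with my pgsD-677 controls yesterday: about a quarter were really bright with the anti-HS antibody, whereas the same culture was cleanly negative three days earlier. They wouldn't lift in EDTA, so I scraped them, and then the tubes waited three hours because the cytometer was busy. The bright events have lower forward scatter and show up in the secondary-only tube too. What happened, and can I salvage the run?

Those bright events are almost certainly dead or damaged cells taking up antibody. Scraping tears membranes, the wait makes it worse, and low forward scatter fits. Their presence in the secondary-only tube shows that the signal isn't restored HS.

You can probably salvage the run:

1. Backgate the bright events from the secondary-only tube onto forward and side scatter, then draw an intact-cell gate that avoids them. Don't gate on antibody brightness itself.
2. Apply that gate and a singlet gate to every sample, checking that they also suit the wild type.
3. Compare the gated mutant with its secondary-only control. If they overlap and wild type remains clearly positive, the run is usable qualitatively, with the exclusion noted. Repeat it if the populations won't separate by scatter or you need precise numbers.

Next time, use subconfluent cells, rinse twice with calcium- and magnesium-free PBS, and give them 10 to 15 minutes in 5 mM EDTA at 37 °C before tapping them off. If they still cling, try brief Accutase, checking on wild type that the HS signal survives. Keep tubes on ice and add DAPI before reading. If a queue is likely, use a fixable viability dye before staining, then fix in 2% formaldehyde for 15 minutes and wash, so the tubes can wait overnight.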